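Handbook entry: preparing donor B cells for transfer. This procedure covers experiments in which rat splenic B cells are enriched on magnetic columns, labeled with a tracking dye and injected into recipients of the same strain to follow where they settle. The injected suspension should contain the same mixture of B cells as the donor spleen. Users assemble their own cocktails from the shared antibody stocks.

Leave anti-CD4 out of the cocktail.

1. Deplete with anti-CD3 and anti-CD11b/c. Mouse recipes transfer poorly because most rat marginal zone B cells express CD4, nearly half as strongly as T cells. Anti-CD4 could remove half or more while sparing follicular cells.
2. Count marginal zone cells (IgM-high, IgD-low) and follicular cells before and after separation, because that loss is only predicted from staining and overall purity would hide it.
3. Divide output by input for each subset before injecting. Markedly lower marginal zone recovery means the suspension misrepresents the donor.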